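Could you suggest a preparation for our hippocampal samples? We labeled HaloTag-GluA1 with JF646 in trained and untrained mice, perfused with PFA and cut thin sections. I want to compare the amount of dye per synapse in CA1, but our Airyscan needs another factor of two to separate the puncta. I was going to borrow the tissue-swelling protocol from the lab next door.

Move the gelled sections directly into pure water for three 1-hour washes. Leave out any SDS heating or digestion, which could strip labeled receptor. Water only about doubles their width, provided you prepare them as follows.

Use 0.033 mg/ml acryloyl-X (PBS, 1 hour). Soak in 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 20 µg/ml 4-hydroxy-TEMPO and 2 mg/ml each of APS and TEMED (PBS, 30 minutes, on ice), then set the gel (37°C, 1 hour).

Some labs see cracking with other recipes, so confirm integrity, expansion and summed signal on a spare section.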